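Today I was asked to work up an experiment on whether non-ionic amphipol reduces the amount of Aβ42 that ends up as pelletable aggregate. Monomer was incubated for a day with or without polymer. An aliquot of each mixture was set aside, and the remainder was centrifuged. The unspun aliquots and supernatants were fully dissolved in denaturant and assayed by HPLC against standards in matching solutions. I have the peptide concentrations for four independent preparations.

Most people would simply compare how much peptide left the supernatant, and that is right here.

Seeing monomer and amphipol together does make me check the readout. With thioflavin T, this mixture can stay nearly dark despite heavy fibril growth, possibly because polymer covers the binding sites. It then resembles a fibril-free sample of oligomers moved from detergent into the same polymer, and I would want micrographs to tell which I had. But my concentrations came from HPLC. No dye had to reach a fibril, so that source of error is absent.

For each tube, I will calculate the sedimented fraction as 1 − (supernatant concentration / total concentration). Within each preparation, I will subtract the control fraction from the amphipol fraction, then report the mean difference with its confidence interval. A clearly negative difference means that less peptide pelleted with polymer present.

I will give the spin conditions and label the result as sedimentable peptide, which is what was requested. The data in hand are enough to finish.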